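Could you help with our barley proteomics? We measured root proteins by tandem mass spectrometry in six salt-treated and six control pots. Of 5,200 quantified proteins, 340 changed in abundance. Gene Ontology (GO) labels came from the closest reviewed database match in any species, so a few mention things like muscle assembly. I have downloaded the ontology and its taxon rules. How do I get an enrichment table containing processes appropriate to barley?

The most important choice is to build your vocabulary upward from plant evidence. Cutting away forbidden terms with everything below them loses real functions, because curators have used descendants of some animal-defined terms for plant genes. That holds whether you measure proteins or transcripts.

1. Gather experimentally supported GO terms from all green plants. Barley alone would miss common functions.
2. Include terms constrained to occur only in plants, even unannotated ones.
3. Add every ancestor, noting which terms introduced it.
4. Flag taxon conflicts and read the annotations behind each. Keep real plant processes whatever sits above them, and keep effects on other organisms if relevant. Reject apparent computational predictions bearing manual evidence codes, then recompute the ancestors. Count the conflicts, since their general frequency is unmeasured.
5. Expect valid terms to bring in some animal ancestors. You can follow only "is a" and "part of" links, and hide such ancestors from reports while retaining them in the graph. Both remedies are reasonable but untested.
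6. Replace each transferred label outside the set with the most specific allowed ancestor on every upward path. Sarcomerogenesis, for instance, gives actomyosin structure organization among others. Store the original and regard the replacements as hypotheses.
7. Justify every experimental annotation lost, and trace remaining animal terms to their sources. Search the exclusions for valid functions lacking annotations. With salt-treated roots, check halotropism and add it by hand if needed.

Now test the 340 changed proteins against all 5,200 quantified proteins, using the same revised labels for both and correcting for multiple testing.

A plant GO slim would suffice for a broad overview. This procedure retains more detail, but improved prediction accuracy has not been demonstrated. To check that, rebuild the set with some experimental annotations held out and see how well the revised labels recover them.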